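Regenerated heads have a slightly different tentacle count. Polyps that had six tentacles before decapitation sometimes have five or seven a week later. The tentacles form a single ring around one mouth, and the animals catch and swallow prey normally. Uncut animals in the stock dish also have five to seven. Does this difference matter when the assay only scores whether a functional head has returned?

No, it doesn't matter for your assay. A single ring of tentacles around one mouth, with normal prey capture and swallowing, is a functional head, so score those animals as regenerated.

Hydra patterns its new head afresh, and tentacle number varies somewhat with body size and feeding history. Five to seven is the same range as in your uncut stock, so there is no reason to expect each animal to return to exactly six.

Carry on with the same scoring day and criteria for every group. If your protocol doesn't already say so, add that tentacle number need not match the original, so that anyone else scoring makes the same call.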